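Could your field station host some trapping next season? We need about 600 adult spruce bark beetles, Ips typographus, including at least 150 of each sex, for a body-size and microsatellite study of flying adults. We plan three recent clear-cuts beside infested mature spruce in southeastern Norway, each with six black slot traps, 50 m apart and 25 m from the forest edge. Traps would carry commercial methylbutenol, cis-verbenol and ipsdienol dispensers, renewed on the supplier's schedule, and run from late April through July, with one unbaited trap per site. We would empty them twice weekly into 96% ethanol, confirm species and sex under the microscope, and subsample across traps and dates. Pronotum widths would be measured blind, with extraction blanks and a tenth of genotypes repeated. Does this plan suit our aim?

We can picture a beetle leaving the infested spruce and ask what might keep it out of the dataset. First it has to fly while the traps are open. Late April through July should cover the main flight in southeastern Norway and much of the later flight by re-emerging parents. It then has to respond to the lure, and this blend is a well-established attractant for both sexes. Baited traps select for beetles seeking hosts, but that is a reasonable match for a study of flying adults.

The sexes do not enter equally, since males tend to turn aside near a strong pheromone source and catches often lean female. Could that leave us short? We need only a quarter of the 600 to be male, and eighteen baited traps beside infested stands should, as a rough expectation, catch many thousands. Even a strong skew would leave plenty. The male share can also fall during the season, but trapping starts early and subsampling spans the dates. We are not estimating the population's sex ratio, so the skew does little harm.

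Once caught, a beetle could wait three or four days for collection. Some will die, and predators may damage others, but that interval followed by 96% ethanol should leave ample DNA for short microsatellite fragments. Extraction blanks and repeated genotypes would help reveal contamination or allele dropout. Ethanol can shrink soft tissue, whereas the hardened pronotum should keep its width. Related species such as Ips duplicatus may arrive too, and microscopy deals with them.

Finally, we might worry about sampling only a few families. With three sites, many traps and a dispersing insect collected over three months, that is unlikely to dominate the genotypes.

I am fairly confident the plan suits your aim, and I would go ahead as planned. None of these risks looks large enough to threaten the numbers, the measurements or the DNA, so the design needs no changes.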